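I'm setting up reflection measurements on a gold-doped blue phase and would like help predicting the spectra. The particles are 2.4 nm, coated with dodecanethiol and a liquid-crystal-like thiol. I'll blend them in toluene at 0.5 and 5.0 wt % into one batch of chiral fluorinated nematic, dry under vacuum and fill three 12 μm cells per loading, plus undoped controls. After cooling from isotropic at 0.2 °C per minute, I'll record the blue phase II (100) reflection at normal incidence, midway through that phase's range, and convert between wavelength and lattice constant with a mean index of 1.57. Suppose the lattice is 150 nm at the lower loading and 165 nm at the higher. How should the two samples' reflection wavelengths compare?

Blue phase II has a simple cubic lattice that Bragg-reflects light. At normal incidence, λ = 2na/√(h² + k² + l²), which reduces to λ = 2na for (100). The gold could alter the mean index, but even 5 wt % amounts to only roughly 0.3% metal by volume, far too little to rival a 10% lattice expansion. Particles this small also have only a weak, broad plasmon absorption.

With n = 1.57, the 0.5 wt % sample should reflect at about 471 nm (blue) and the 5.0 wt % sample at about 518 nm (green). The higher loading is therefore red-shifted by about 47 nm, or 10%.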